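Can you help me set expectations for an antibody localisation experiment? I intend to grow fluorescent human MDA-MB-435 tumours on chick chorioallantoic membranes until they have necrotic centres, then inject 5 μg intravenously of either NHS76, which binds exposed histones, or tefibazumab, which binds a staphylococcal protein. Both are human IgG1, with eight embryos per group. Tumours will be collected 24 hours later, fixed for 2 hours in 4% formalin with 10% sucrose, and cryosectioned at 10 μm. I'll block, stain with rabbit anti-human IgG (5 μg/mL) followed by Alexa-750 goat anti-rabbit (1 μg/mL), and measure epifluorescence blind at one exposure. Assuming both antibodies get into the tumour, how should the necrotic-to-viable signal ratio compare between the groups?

The necrotic-to-viable ratio should be clearly higher with NHS76. Tefibazumab should give a ratio near one, or somewhat either side depending on how well it penetrates and pools in dead tissue.

Necrotic cells have lost their membrane integrity, exposing abundant histones that retain NHS76, whereas viable cells keep theirs out of reach. Tefibazumab has no target in either region, so it reports passive IgG distribution. NHS76 may be brightest at the edge of the necrosis, where it first meets antigen.

Could the detection antibodies stain the tissue itself? The tumour is human, but these cells are not a meaningful source of IgG, and chick IgY generally cross-reacts poorly with anti-human IgG. Any stickiness of necrotic tissue after blocking would be shared by both groups, which have the same isotype, staining and exposure. It could lift the control ratio or narrow the gap, but could not create enrichment specific to NHS76. A higher ratio in that group can therefore be read as targeting of necrosis.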